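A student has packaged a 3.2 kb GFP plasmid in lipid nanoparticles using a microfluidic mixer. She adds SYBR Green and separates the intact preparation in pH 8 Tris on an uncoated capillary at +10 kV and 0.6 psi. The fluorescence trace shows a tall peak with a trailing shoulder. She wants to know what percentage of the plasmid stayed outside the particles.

Signal requires staining, and both plasmid and loaded particles stain. Arrival time reflects bulk flow plus mobility, and their mobilities nearly match. Hence her peak can hold both, although free mRNA would separate.

Coat the wall neutrally to suppress electroosmosis, then apply −10 kV with 0.6 psi forward. DNA now migrates with the pressure and emerges well ahead. The particles' lag is empirical and thinly documented, so verify the early peak by spiking.

Calibrate intact and propanol-disrupted aliquots with matrix-matched standards. After dilution correction, percent free = 100 × free/total.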